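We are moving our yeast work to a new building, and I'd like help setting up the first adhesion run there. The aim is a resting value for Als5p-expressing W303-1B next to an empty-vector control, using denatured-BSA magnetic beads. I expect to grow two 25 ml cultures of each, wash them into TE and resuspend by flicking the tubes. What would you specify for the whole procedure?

I would replace the wash into TE with growth in buffered medium. A single spin and gentle resuspension make the Als5p strain's initial adhesion and aggregation about 1.7 times as high, even without a buffer change. Washed cells therefore won't give you a resting value, and subtracting the empty-vector signal won't restore one.

Prepare selective synthetic medium containing the required supplements, 2% galactose and 50 mM MOPS at pH 5.5. Let all four cultures reach an OD of at least 1.0, then gently pipette three 1 ml samples from each flask straight into assay tubes.

Add beads at one per ten cells and shake at 170 rpm and 24°C for 10 minutes. Capture them on the magnet and rinse once with 500 µl TE. Release the cells by gentle shaking in 300 µl of 1 M NaOH for 20 minutes, take out the beads and measure the OD600 of 200 µl.

Enter the means from these uncentrifuged samples as the new lab's resting values for the two strains.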